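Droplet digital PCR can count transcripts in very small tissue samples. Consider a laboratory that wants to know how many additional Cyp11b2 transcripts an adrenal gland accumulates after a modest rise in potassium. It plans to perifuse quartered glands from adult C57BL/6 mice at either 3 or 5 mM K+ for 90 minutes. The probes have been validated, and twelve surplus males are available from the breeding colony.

The donors should be changed to females before any tissue is collected. Under this stimulus, Cyp11b2 mRNA roughly doubles in female adrenal fragments, whereas male fragments can be expected to stay near baseline. Precise counting cannot recover an increase that the tissue never made. Filling half the places with males is a poor compromise, since pooling could halve the apparent effect.

Begin with about six females aged eight weeks, fed a diet containing less than 0.02% potassium overnight. This feeding belongs to the working protocol, although its necessity is untested. Equilibrate the fragments at 3 mM K+ in carbogen-gassed medium at 37°C. Move all pieces of one gland to 5 mM for 90 minutes, leaving the opposite gland at 3 mM. For each gland, divide Cyp11b2 copies by reference transcript copies, then divide the stimulated ratio by the control ratio. Expect a value near two.

Evidence for the lack of a male response is limited, and other strains or stronger stimuli may behave differently. The surplus males can be used to check this, analyzed separately with females as positive controls.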